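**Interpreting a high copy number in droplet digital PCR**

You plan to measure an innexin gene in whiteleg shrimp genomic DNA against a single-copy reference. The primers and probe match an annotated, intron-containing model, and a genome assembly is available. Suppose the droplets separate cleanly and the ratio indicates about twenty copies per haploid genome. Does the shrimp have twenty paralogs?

**Possible cause.** The assay counts matching templates wherever they lie. Whiteleg shrimp DNA includes multiple copies of an integrated nimavirus, which carries innexin-like genes with predicted introns and conserved domains. These appear to inflate counts from annotation, and an assay matching them would count them too. Repeating the run or sequencing the short product will not show what surrounds the target.

**Check.**

1. Locate every match to the amplicon in the assembly.
2. Align those contigs with each other to find the whole repeated block. The viral unit is about 280 kb, so look well past the immediate flanks.
3. Apply protein and profile searches throughout the block. Targets lying among several viral genes, such as DNA polymerase, capsid and envelope genes, are virus-borne. Very short contigs cannot settle the matter.

**Action.** If all targets occupy distinct, ordinary host sequence, interpret them as paralogs. Otherwise, report the PCR value as total target copies, and list the assembly's host, virus-borne and unresolved loci separately.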